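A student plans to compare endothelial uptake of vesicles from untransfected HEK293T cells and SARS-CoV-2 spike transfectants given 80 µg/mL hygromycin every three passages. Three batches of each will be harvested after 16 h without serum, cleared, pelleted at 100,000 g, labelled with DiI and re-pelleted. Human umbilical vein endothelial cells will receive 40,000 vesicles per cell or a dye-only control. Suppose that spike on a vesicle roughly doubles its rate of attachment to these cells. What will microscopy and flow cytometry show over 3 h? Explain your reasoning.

Cells given spike vesicles should take up roughly twice as much label early on. Microscopy will show DiI puncta in both groups, first at the cell periphery and increasingly around the nucleus, with more in the spike group. Flow cytometry will show fluorescence rising over the 3 h, with a higher background-subtracted median for spike vesicles. Dye-only cells should be much dimmer.

Vesicles must attach before they are internalised, and normally only a small fraction of the dose attaches within a few hours. At 40,000 per cell the supply should last, so doubling attachment roughly doubles delivery to endosomes, where DiI accumulates. The ratio may narrow later if binding sites or internalisation become limiting. Nearly all cells in both groups may become positive, making intensity more informative than percentage positive. Flow cytometry includes surface-bound vesicles, while confocal sections can show which are inside.

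Could transfection and selection alter the vesicles enough to change this? They would have to shift dye content or adhesiveness by something approaching twofold to rival spike's effect. That is unlikely with the same parent line, intermittent maintenance selection of resistant cells, and identical harvesting and labelling. Dosing by particle number also removes any difference in yield. Modest differences might move the exact ratio, but the spike vesicles should still give faster, greater uptake across the three batches.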